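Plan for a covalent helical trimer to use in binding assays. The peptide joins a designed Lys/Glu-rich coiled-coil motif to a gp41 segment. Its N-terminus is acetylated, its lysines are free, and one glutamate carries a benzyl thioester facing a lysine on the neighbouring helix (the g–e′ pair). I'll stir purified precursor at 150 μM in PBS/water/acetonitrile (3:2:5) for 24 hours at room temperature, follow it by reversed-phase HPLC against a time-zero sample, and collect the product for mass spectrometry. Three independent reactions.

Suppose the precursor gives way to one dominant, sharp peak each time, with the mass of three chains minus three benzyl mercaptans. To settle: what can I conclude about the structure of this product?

The step your checks cannot see is which lysine attacks each thioester. Every lysine amide releases one benzyl mercaptan, so a wrongly connected trimer has exactly the expected mass. Even a trimer with two interchain links and one intrachain lactam would match. Three reactions could reproduce the same mistake, and the time-zero sample would not reveal it.

For that to mislead you, though, a wrong lysine would have to win cleanly. Near neutral pH, lysines are mostly protonated, and at 150 μM peptide, aminolysis through random collisions is slow. Efficient reaction depends on the fold holding an amine beside the thioester, as the g–e′ pair is designed to do. Lysines three or four residues away on the same helix are the most credible competitors, but substantial attack there would give monomeric lactams and dimers. Indiscriminate attack between chains would probably give several peaks or a broad cluster. A minor isomer could co-elute, but one dominant, sharp trimer peak fits either route poorly.

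The 50% acetonitrile could also weaken the hydrophobic core and loosen the register. However, it generally preserves helicity, and a serious loss of assembly should show up as leftover precursor, hydrolysis and mixed oligomers. Your supposed result argues against that too.

You can conclude that you have a covalent trimer with all three thioesters consumed by condensation, since each hydrolysis would leave it 18 Da heavier. Check that the isotope spacing or charge series establishes the full trimer mass, because a monomeric lactam shares some m/z values. By far the likeliest structure is the designed bundle with three g–e′ isopeptide bonds, and it is reasonable to take it into binding assays once circular dichroism confirms helicity in assay buffer. The exact linkage sites are inferred from design and selectivity. If you need to state them as proven, use digestion with tandem MS or a precursor with that lysine changed to arginine.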